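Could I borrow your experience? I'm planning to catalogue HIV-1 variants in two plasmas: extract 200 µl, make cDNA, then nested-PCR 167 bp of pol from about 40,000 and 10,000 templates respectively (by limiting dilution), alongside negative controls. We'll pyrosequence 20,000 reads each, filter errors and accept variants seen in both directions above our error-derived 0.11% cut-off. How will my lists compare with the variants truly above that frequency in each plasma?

I start from what a read represents: one draw from amplified copies of an earlier draw of cDNA molecules. At 0.11%, I expect 22 reads, descended from about 44 templates in the first plasma and 11 in the second. Limiting dilution counts amplifiable templates, so extraction losses are already allowed for.

Those numbers make it very likely that such a variant appears, usually in both directions. But acceptance requires its measured frequency to exceed the cut-off. Combining the two sampling steps, I get rough relative standard deviations of 26% and 37%. A variant just above 0.11% therefore passes only about half the time. One at 0.15% is missed roughly 10% and 20% of the time, while one at 0.08% is wrongly included about as often. Requiring each direction to pass separately would lose more. This would matter little if few variants lay near the boundary, but HIV populations usually become more crowded with variants at lower frequencies.

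What would I see if a variant were absent altogether? Reverse-transcription errors, PCR errors and chimeras can all read correctly in both directions. Your error-derived cut-off should exclude most of them, provided its control underwent comparable steps. However, it does nothing to prevent real variants from crossing the line by chance, and negative controls cannot reveal that either.

I expect your lists to capture nearly all variants above roughly 0.25–0.3%, but to differ appreciably from the truth below that, omitting some above 0.11% and including some beneath it. The 10,000-template plasma will fare worse, and a repeat could give a similarly long list with different rare members. I would claim completeness only above about 0.3% and treat lower calls as provisional, checking them in independent preparations from plasma. Sharpening the boundary requires more templates as well as more reads.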